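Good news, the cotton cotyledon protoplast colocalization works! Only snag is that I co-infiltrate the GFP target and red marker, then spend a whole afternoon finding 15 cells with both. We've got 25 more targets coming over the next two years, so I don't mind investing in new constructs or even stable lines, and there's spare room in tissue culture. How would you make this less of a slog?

Put the target and marker on one T-DNA, so nearly every red cell is also green. Build a backbone with the red marker and a Golden Gate slot for GFP fusions, using different promoters and terminators, such as UBQ10 and 35S. Make one per compartment you need and validate with your current target.

With 25 targets coming, I'd also start stable mCherry marker lines for your most used compartments. Every cell then carries the marker, so you infiltrate only the target and double positives are far more common than with co-infiltration. In cotton they take a year or more, so they'll serve your later targets.

Meanwhile, mix your strains equally at an OD600 of about 0.5 each, add p19, and digest only the patches that glow in both channels. Let the protoplasts settle in a glass-bottom dish, tile scan at 10x, and revisit moderately bright double positives at high power. Keep single-color controls to check bleed-through.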